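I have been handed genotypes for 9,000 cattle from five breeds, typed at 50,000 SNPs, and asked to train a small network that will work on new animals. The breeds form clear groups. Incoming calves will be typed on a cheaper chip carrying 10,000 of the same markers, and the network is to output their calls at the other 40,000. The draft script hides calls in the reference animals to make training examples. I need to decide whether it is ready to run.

Hiding calls gives me pause when a contrastive encoder is supposed to learn ancestry by matching two views of one animal. There, the untouched markers may serve as an individual fingerprint, and I would make allele flipping the main augmentation.

But this network outputs the missing genotypes themselves. Its loss scores each hidden call, and there are no paired views to match by fingerprint. The exact alleles at neighboring markers are the evidence it needs, because they indicate which haplotypes a calf carries. Heavy flipping would damage that evidence. Masking reproduces what will actually happen in use, so I will keep it.

I will split by family, hide the 40,000 markers absent from the cheaper chip, encode missing as its own state, and minimize cross-entropy on the hidden calls. On the reserved families, I will measure the correlation between true and predicted allele counts, by breed and allele frequency, and compare it with standard imputation software. The script's way of making examples can stay as it is.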